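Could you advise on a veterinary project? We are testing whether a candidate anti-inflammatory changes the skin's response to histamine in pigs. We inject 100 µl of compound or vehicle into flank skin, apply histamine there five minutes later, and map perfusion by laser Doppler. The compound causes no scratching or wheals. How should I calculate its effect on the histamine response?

Most people would subtract the vehicle site's final flare from the compound site's. However, that difference includes any vasodilation from the compound itself, which can occur without itch or wheal. In human forearm, 100 µl of saline produces around 3 cm², and 1 mg furosemide adds another 3–4 cm². Reports are mixed and those figures do not transfer to pigs, so check your own preparation. First scan compound and vehicle without histamine, on the same schedule. Subtract their difference from the difference with histamine, remembering that overlapping flares need not sum.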